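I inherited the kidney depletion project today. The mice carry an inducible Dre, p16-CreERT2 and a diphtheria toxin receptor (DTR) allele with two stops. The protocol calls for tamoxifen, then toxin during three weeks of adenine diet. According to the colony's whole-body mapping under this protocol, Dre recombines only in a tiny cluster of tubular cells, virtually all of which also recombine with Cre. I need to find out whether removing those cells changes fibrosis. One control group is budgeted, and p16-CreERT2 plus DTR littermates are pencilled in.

The Dre population is tiny and almost identical to the intended target. That matters because I would distrust a control lacking Dre if Dre acted across an abundant lineage, as an albumin driver does in liver. A great many bystanders would then sit behind one possibly leaky stop, and repeated toxin could produce scarring that the control never experienced.

Here that pool of bystanders does not exist. Off-target killing is roughly population size × fraction recombined × probability of lethal leak, and hardly any cells are recombined by Dre alone. Cells recombined only by Cre, wherever they are in the body, will be present in both groups. The pencilled-in control covers those cells and also matches the p16 knock-in and Cre activity. I will keep it.

My plan is as follows.

1. I will breed triple-allele mice and p16-CreERT2 plus DTR littermates, confirm their genotypes, and balance sex, age and cages. Group size will come from the usual variability of our collagen assay and the smallest difference worth detecting.

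2. Both groups will get the same tamoxifen, toxin and adenine diet on the same days. I will track body weight and food intake, since uneven eating would mean uneven injury.

3. At three weeks, I will collect blood for creatinine and urea and process all the kidneys together.

4. I will confirm depletion by staining for the target cells' own markers, because the controls will not switch on the two-stop allele.

5. I will measure collagen on coded sections, overall and by region, using fixed thresholds and treating each mouse as one observation.

6. I will report the difference between groups with a confidence interval, noting that the controls lack the Dre allele.

Nothing here justifies spending my only control group on Dre plus DTR mice. I can set up the crosses as proposed.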